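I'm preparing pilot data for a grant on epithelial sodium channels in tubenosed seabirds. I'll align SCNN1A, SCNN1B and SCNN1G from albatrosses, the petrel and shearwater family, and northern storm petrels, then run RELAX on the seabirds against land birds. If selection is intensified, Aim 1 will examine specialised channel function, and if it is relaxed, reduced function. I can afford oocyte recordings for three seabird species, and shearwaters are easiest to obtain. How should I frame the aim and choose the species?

Get a separate RELAX estimate for each of the three families before you write the aim or choose any birds. Both decisions depend on the direction of selection, and your planned run fits just one intensity, K, to all the seabirds. It could show intensification driven by albatrosses while the shearwater family is significantly relaxed. You would then be proposing to study tightened selection in birds where it had loosened. Related marine families can conflict like this, although yours may well agree.

First, write down the three families as your subclades, and choose one set of land bird branches as the reference.

Second, run the all-seabird test for each gene as you intended.

Third, use the same alignments to test each family against that reference. Leave the other seabird branches unclassified, and check that the software has not added them to the background. This is what makes the estimates comparable.

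Fourth, apply a Holm correction to the nine family-level p-values.

Fifth, plot the family and all-seabird estimates for each gene, with a line at K = 1. Points below it indicate relaxation and points above it intensification. Look for a significant family across the line from the overall estimate. Judge each subunit individually, as partners in one channel need not share a pattern.

Sixth, add a tree showing any frameshifts, premature stops or broken splice sites. You need both displays because relaxation can occur in an intact, expressed gene, and a loss in one species can escape the test.

If the families agree in direction, build Aim 1 on the overall result and choose species by availability. If they shift significantly in opposite directions, drop the seabird-wide hypothesis and make the contrast your aim, with recordings budgeted for one species with intact genes from each family.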